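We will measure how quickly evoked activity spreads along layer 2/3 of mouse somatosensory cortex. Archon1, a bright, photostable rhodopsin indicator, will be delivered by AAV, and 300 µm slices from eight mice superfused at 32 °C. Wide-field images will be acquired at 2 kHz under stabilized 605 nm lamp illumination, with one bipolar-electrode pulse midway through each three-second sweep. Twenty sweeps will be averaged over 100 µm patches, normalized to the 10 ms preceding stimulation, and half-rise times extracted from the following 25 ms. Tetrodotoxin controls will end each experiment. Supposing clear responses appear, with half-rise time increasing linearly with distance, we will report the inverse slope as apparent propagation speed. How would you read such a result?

My first thought is about photons. Archon1 is bright for a rhodopsin but dim beside ordinary fluorescent proteins, and a lamp at 2 kHz gives little light per frame. Pooling over 100 µm patches and twenty sweeps helps, though, and we are supposing clear responses. Dimness threatens whether a signal appears more than what a clear one means.

Could something other than voltage produce a traveling signal? Bleaching and illumination-dependent baseline changes should contribute very little across a 35 ms window, especially with a stabilized lamp and a stimulus arriving 1.5 seconds into the sweep. Slices have no blood flow, and 605 nm light barely excites flavoproteins. Activity-dependent swelling changes light scattering, and tetrodotoxin would abolish that too, but it mostly develops far more slowly than the rise being measured. A stimulus artifact should be nearly simultaneous everywhere and survive tetrodotoxin.

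Next I wonder about timing. Archon1 responds on roughly a millisecond scale at this temperature, and a lag shared by all patches shifts the intercept without changing the slope. At a rough speed of 0.1 m/s, neighboring patches would differ by 1 ms, or two frames, so a gradient across several patches is resolvable. Half-rise timing also protects against smaller distant responses seeming late merely because they cross a fixed threshold later. Scattered fluorescence could blur neighboring patches, but light from one stationary source would share one time course.

Finally, each patch mixes axonal, dendritic and somatic signals, so the delay may include conduction, synaptic transmission and integration. That would undermine a claim about axonal conduction velocity, but the word "apparent" already allows for it.

I would go ahead as planned and read a linear, tetrodotoxin-sensitive delay as the apparent speed of evoked population depolarization along layer 2/3 under these conditions. I am fairly confident that the risk of an optical artifact creating that slope is low.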